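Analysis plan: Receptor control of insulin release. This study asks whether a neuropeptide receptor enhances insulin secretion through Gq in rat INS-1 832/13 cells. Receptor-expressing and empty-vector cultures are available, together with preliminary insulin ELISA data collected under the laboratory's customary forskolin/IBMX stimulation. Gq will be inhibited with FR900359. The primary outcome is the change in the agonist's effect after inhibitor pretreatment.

The natural first move is to add inhibitor to the customary assay and attribute any decline to the receptor. However, the related inhibitor YM-254890 suppresses forskolin/IBMX-stimulated GLP-1 release in GLUTag cells independently of the receptor under study, while sparing release stimulated by PMA. Whether this extends to our cells and inhibitor is uncertain, so stimulus selection will precede hypothesis testing.

We will identify the lowest FR900359 concentration giving near-maximal block of agonist-evoked calcium flux. Without agonist, we will then measure its effect on secretion evoked by 300 nM PMA, 50 mM KCl and forskolin/IBMX (10 µM each). A stimulus qualifies if its response is preserved and a subsequent pilot shows a detectable agonist effect. PMA is the first candidate.

Both cultures will receive buffer, stimulus, and stimulus with agonist, under vehicle and inhibitor. Within each arm, the effect equals 100 × (agonist-plus-stimulus secretion / stimulus-only secretion − 1). Attenuation across independent experiments will support Gq involvement. Raw values will also be reported. If no stimulus qualifies, conclusions will await genetic confirmation.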